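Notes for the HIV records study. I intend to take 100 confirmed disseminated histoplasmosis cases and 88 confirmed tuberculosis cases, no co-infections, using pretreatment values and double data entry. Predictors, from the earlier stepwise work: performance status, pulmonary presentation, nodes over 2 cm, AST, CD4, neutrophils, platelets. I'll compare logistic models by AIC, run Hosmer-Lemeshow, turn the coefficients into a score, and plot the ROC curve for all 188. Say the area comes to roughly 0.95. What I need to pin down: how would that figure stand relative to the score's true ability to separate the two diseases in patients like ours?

If I imagine this score disappointing in new patients despite clean data entry, a good AIC and an acceptable Hosmer-Lemeshow test, the first step I return to is evaluating it on the people used to fit it. None of those checks measures the resulting optimism in the ROC area.

How much could there be? I have 88 patients in the smaller group and seven predictors, or about twelve per predictor. Seven useless variables might give an apparent area of roughly 0.6 in a sample this size, but nowhere near 0.95. With strong real separation the optimism shrinks, because small coefficient errors change the ranking of few patient pairs. My rough estimate is 0.01–0.02. If the earlier stepwise selection used these same records, that could rise to around 0.03. To make the performance largely artefactual, I would need many times that. The predictors also make biological sense: cytopenias, raised AST and very low CD4 counts favour disseminated histoplasmosis, while pulmonary presentation favours tuberculosis.

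The other step those checks cannot see is who entered the study. Confirmed single infections may be easier to separate than unconfirmed or mixed ones. That would matter if I applied the score to every febrile patient with HIV, but my question concerns these two diseases in patients like ours, so it limits the scope without undermining the estimate.

I would read 0.95 as a slightly optimistic estimate of excellent discrimination, with the true area most likely around 0.92–0.94 and sampling uncertainty of roughly 0.03–0.04 either way. I would report a bootstrap-corrected figure alongside it, repeating the variable selection in each resample if it used these patients, and expect the conclusion to hold.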